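Does catching a substance prove that you recognised it? Chemists extract lead on beads carrying specially folded DNA. In dilute buffer, beads with meaningless DNA catch lead too, because the backbone and support provide incidental binding sites. In general, what a solid retains includes whatever it holds unselectively.

**Exercise**

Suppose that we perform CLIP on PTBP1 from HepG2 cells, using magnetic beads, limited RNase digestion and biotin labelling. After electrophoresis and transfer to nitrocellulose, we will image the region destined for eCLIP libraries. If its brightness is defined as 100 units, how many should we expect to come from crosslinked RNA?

**Solution**

Answering 100 assumes that a solid keeps only its intended catch, whereas many slight attractions can together hold other material. The membrane matches the beads, crosslinked RNA matches recognised lead, and loose RNA matches incidentally bound lead. The image will therefore tend to overstate crosslinking.

The size cannot be deduced, and the mechanism here is unknown. Non-crosslinked RNA typically contributes about 8 units, leaving 92, but occasionally contributes 20 or more, depending partly on the membrane product. Even one low in contaminating RNA can retain plenty. To find your value, run equal amounts of non-crosslinked and crosslinked sample together, subtract local background at an unsaturated exposure, and divide the first signal by the second. Investigate shares above about 20%, but compare libraries on two products before discarding data, since enrichment over input usually changes little.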